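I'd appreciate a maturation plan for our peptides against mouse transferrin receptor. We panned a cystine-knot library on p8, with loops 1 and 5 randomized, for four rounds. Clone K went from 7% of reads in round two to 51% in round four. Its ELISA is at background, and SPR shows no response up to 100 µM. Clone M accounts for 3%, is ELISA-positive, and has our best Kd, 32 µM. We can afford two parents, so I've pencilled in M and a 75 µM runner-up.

That shortlist treats K's negative assays as proof that it cannot bind, and may throw away your best parent. Several rounds with p8 avidity can enrich interactions below both detection limits. Today's Kd also need not tell you how far a peptide can improve.

1. Give K the runner-up's place, because it rose early and became dominant. Log it as a provisional parent with strong enrichment and unconfirmed binding.

2. Titrate K phage to find a workable signal, then compete with M peptide. Inhibition suggests overlapping sites. A negative result still allows binding elsewhere.

3. Map K by selection, which needs no Kd. Put an NNK codon at each non-cysteine position, one at a time, across all loops. Pool, pan for about two rounds, and sequence. With F0 and F1 as each residue's frequencies at a position before and after selection, score increases as (F1−F0)/(1−F0) and decreases as (F1−F0)/F0.

4. Read conserved positions as possibly supporting binding or folding. Preferences outside loops 1 and 5 suggest further contacts to optimize. Run a parallel panning without receptor, and drop K if recovery and preferences are unchanged.

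5. Keep loops 1 and 5 fixed and fully randomize each other loop in a separate library. Do this on p8, because premature monovalent display can lose the very binders you are rescuing.

6. Move about ten improved clones to p3, retaining those with ELISA signals above twice background. From these, build p3 libraries with promising secondary loops fully randomized and loops 1 and 5 softly randomized. Use 70:10:10:10 nucleotide mixtures, which mutate each residue about half the time. If nothing registers on p3, stay on p8 or change parents.

7. Synthesize and fold several descendants for SPR, since similar ELISA signals can conceal affinities differing by well over tenfold.

Support for this approach is slim, and K could still be a growth artifact. Keep M going throughout, and let your controls decide.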